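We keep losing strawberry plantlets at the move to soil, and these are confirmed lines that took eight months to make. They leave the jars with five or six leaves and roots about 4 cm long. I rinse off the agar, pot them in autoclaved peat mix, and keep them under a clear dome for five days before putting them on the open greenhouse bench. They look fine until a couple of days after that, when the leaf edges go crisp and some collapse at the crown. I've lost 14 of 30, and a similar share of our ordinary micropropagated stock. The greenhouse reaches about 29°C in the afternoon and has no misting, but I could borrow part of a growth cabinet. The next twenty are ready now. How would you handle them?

Borrow the cabinet and wean them over three weeks. Crisp edges just after uncovering point to water loss from culture-grown leaves, and the matching losses in ordinary stock argue against a transgene effect.

- Set it to 20 to 22°C, with 16 hours of light at about 80 to 100 µmol/m²/s and 75 to 85% humidity if controllable.
- Pot into peat with about a third perlite, keeping the crown at the surface. Water in and drain thoroughly.
- Keep the dome closed for a week, then open it progressively over ten days. If they wilt, go back a step for two days.
- Give them several days uncovered, and move them once they have two new leaves, since those control water loss properly.
- Start them in the greenhouse under 50% shade for a week, moving them in the evening. Feed at quarter strength once they are growing.

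The crown collapse could also involve rot from wet mix or deep planting. Split a freshly collapsed plant, and if the crown is brown inside or the roots are soft, water less, use clean trays and have it diagnosed before choosing a fungicide.

Before potting, keep a shoot of every line in culture so that no loss costs you eight months.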